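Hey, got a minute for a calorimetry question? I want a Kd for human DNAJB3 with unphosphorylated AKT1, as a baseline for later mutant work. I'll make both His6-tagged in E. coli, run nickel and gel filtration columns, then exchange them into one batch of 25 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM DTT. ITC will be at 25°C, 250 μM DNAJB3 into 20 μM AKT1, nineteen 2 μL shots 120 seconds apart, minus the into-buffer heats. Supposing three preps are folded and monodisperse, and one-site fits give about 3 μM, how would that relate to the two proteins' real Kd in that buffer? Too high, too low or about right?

Let's imagine that 3 μM proves wrong despite clean preps and blanks, and work backwards. Could the curve have been poorly constrained? With 20 μM AKT1, we have a c value near 7. In a roughly 200 μL cell, we finish around a 2.5-fold molar excess and 90% saturation, which is enough for a sound fit.

Could the active concentrations be off? The blank wouldn't show that, but a 20% syringe error shifts Kd by only about 20%. A severalfold error is unlikely with folded, monodisperse proteins and would usually give an odd stoichiometry.

What about something that happens only when the proteins meet, such as leached nickel bridging their His tags? That would also escape the blank. However, it would take micromolar nickel surviving gel filtration and buffer exchange, then bridging tags despite competition from DTT and Tris. That is unlikely to produce the same clean one-site curve across three preps with no sign of self-association.

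So we should read 3 μM as about right for these constructs in that buffer at 25°C. Any proton exchange with Tris contributes to the measured enthalpy without biasing that Kd. We can report it with the fitted stoichiometry and use it as the mutant baseline.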